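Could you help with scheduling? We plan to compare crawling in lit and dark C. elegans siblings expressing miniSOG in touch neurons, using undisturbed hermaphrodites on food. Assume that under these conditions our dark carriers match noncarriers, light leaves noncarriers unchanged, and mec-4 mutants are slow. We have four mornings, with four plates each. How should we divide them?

A switched-off construct makes a poor baseline if it already causes the defect, as in a conditional Atf4 mouse whose inserted DNA disables the gene before any deletion. Similarly, miniSOG can slow worms in darkness and mask ablation. Results across labs are mixed, so each line needs checking against transgene-free animals.

Your stated conditions supply exactly that check. Masking requires impaired dark carriers, and yours crawl normally in an assay that detects slowing.

Go ahead with siblings. Run two lit and two dark plates each morning in shuffled order, settling for 30 minutes and recording for 15. Estimate the difference with plate and day in the model.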